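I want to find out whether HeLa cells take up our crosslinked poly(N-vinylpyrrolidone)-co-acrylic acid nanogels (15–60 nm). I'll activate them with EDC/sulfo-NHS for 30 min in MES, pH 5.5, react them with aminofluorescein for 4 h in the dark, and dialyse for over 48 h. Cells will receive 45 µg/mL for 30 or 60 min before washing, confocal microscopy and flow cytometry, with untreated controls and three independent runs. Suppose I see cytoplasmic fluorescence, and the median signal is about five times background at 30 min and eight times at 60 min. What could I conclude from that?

Let's follow the dye from the flask to the detector. We activate the acrylic acid carboxyls, and some react with aminofluorescein to form stable amides while the rest mostly hydrolyse. The aromatic amine is a sluggish nucleophile, so we should expect plenty of unreacted dye to enter the dialysis bag.

Could some stay in the gel and leak out later? PVP does bind aromatic dyes, so the idea is reasonable. But this is a water-swollen, anionic network with little hydrophobic interior, and near neutral pH the dye is anionic too. Two days of dialysis with bath changes should remove most of it. Free aminofluorescein is also very dim, because its amino group quenches the fluorophore, and forming the amide restores brightness. To explain our signal, leftover dye would have to resist dialysis, escape within an hour, enter cells despite its charge, survive washing and outshine the conjugate. That is unlikely, and applying an ultrafiltrate of the preparation to cells would check it cheaply.

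Next the particles meet the cells. Most stay in the medium and are washed away, while some may stick to the surface, where cytometry counts them as well. However, anionic, hydrophilic gels should adhere weakly, and confocal sections showing fluorescence within the cell body rule out surface binding as the whole explanation.

Once inside, the amide should easily last an hour, but the particles will probably enter acidic endosomes, where fluorescein dims. That makes us underestimate uptake, particularly at the later time, and cannot create it.

So we can conclude that HeLa cells take up the labelled nanogels within 30 minutes and continue accumulating them to 60 minutes. After subtracting background, the signal rises from four units to seven, or about 1.75-fold. We cannot turn that into particle numbers, or claim escape into the cytosol, since fluorescence in the cytoplasm may well lie within vesicles.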